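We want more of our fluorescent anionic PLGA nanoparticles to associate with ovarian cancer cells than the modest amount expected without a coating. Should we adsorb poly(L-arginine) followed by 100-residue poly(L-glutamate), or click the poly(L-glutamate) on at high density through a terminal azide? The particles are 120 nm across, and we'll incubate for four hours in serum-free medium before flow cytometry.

Serum proteins displacing an adsorbed film would be most people's objection, but your medium has no serum.

The larger difference is that one route secures chains along their length, and the other by a single end. When singly attached chains are numerous, they probably bristle outward and trap water, making the particle slippery to cells.

Your terminal azide could produce that arrangement, sacrificing even the modest binding of bare PLGA. For liposomes in one ovarian cancer line, dense end-grafting of poly(L-glutamate) means about tenfold less association than bare particles, and layering means about tenfold more. I only suspect the same of PLGA, and some grafts, such as hyaluronan on liposomes given to CD44-rich liver cancer cells, can increase uptake.

Start with layering, because grafting could make this targeting polymer act as a shield. Judge it against uncoated PLGA in your own cells, along with a small clicked batch if you can make one. Use equal, non-saturating doses for four hours, subtract the fluorescence of untreated cells, and correct for particle brightness. Divide each coated value by the bare one, and adopt a format only if its ratio is reliably above one.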